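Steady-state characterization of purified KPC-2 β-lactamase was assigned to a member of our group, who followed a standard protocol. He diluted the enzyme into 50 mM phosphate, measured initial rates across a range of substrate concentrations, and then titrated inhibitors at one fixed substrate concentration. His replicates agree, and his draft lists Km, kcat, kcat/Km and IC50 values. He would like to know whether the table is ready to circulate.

The table needs new measurements, because the buffer is itself a competitive inhibitor of KPC-2. Phosphate has a Ki of roughly 7 mM and multiplies Km by 1 + [phosphate]/Ki, or about eight in his assay. Expect kcat to be nearly right, kcat/Km to be too low and IC50 values to be severalfold too high. Neither close replicates nor a good fit can expose this.

He should proceed as follows.

1. Dissolve 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, adjust to pH 7.0 with NaOH at the assay temperature, and bring to 500 mL. This gives 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. Concentrated HEPES also raises Km, so keep it dilute.
2. Hold phosphate carried in from stocks below about 0.5 mM, where the predicted bias is under 10%.
3. Prepare several concentrations of each buffer being checked, from 10 to 100 mM, at one pH.
4. Calculate I = ½Σcz² from the concentration and charge of every ion, including counterions. Add NaCl to equalize I, since salt alone changes rates.
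5. Collect replicated saturation curves in every solution.
6. Fit each buffer series globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration. Compare this with mixed inhibition by an extra-sum-of-squares F-test.
7. Examine the separate fits as well. Competition appears as increasing Km with unchanged kcat.
8. Remeasure the constants and IC50 values at a buffer concentration well below its Ki.

The effect is best established for cephalothin and its size depends on conditions, so he should test other substrates directly instead of dividing everything by eight. His existing numbers can be reported as apparent values. Any comparison with published constants requires the same buffer, concentration and salt.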